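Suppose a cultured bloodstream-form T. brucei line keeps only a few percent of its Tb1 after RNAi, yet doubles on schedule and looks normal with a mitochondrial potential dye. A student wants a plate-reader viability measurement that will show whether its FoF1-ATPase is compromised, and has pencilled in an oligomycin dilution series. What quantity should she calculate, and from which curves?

Membrane potential requires ATP import by the ADP/ATP carrier, followed by hydrolysis by the ATPase. Fewer complexes probably means less tolerance of blocking either step, measured as R = IC50(uninduced)/IC50(induced).

For such cells, R is about two with oligomycin, easily lost in scatter, but ten or more with the carrier blocker carboxyatractyloside. That advantage could arise from the carrier, which falls by about half, or from the ATPase shortage itself, and neither is the clear favourite.

She should therefore calculate R from carboxyatractyloside curves, and conclude that complexes are lost once blue native blots agree.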